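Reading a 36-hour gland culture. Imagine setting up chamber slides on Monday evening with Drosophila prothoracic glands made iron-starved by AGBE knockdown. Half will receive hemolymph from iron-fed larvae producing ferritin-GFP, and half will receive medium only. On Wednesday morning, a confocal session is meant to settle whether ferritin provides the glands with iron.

The instinct is to search for green and reject ferritin if none appears. Yet this hemolymph relieves starvation signs in these glands without leaving detectable GFP. Image their red-fluorescent heme precursors too, at identical settings in both groups, and expect substantially less red with hemolymph.

Free iron does not produce this rescue, and transferrin-depleted hemolymph does, making a circumstantial case for ferritin. When red fades, keep ferritin as your candidate, measure gland iron, and test whether removing ferritin abolishes the effect before calling it the carrier.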